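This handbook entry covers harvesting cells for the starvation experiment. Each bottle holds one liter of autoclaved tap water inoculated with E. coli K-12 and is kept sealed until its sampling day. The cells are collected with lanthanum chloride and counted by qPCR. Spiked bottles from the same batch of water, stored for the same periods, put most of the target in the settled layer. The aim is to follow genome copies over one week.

1. Confirm the water type. Lanthanum can fail to concentrate bacteria in non-autoclaved tap water, which calls for 20 mM sodium bicarbonate beforehand. These bottles contain the same autoclaved water in which capture was checked, so proceed as usual.
2. Add lanthanum chloride to 0.2 mM and mix for 20 minutes, so that flocs form and collect the cells.
3. Allow 60 minutes for settling, then gently remove the upper 90% to leave the cells in a smaller volume.
4. Homogenize the remainder before extraction, so that the aliquot is representative.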